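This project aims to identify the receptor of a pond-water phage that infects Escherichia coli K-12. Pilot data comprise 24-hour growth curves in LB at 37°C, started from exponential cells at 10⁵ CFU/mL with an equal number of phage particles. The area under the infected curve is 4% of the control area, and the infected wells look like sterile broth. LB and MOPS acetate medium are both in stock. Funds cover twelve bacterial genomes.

The customary first step is to select resistant mutants in LB, and we will do so. That choice fails when the medium leaves cells with so little receptor that sensitive survivors outnumber mutants. Our pilot shows near-complete suppression of the parent, so no medium screen is needed, and LB will be used from preculture through validation.

We will expose 90 wells of N exponential cells to 10⁸ PFU each in 200 µL. Mutant frequency will be estimated as −ln(K/90)/N, where K counts the wells still clear after overnight shaking. We will repeat with a different N if K falls outside 20–80.

Eleven isolates from independent cultures, each streaked three times and retested, will be sequenced with the parent. Genes hit repeatedly will take priority. We will assign a receptor only if mutants fail to adsorb phage in ten minutes at an MOI of 0.01 and complementation restores binding and plaques.

Because findings on media differ between laboratories and may not generalise, retesting will also serve to check that our survivors are truly resistant.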